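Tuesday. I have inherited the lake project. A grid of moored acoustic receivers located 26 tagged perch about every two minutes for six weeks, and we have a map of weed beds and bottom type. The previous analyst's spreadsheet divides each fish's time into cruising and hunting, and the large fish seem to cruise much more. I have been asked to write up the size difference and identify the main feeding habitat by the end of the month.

The labels turn out to come from a pooled two-state hidden Markov model. What would it do with a perch meandering along the outside of a weed bed? That movement is too quick for tight search and too crooked for transit, so some would be called cruising. If large fish simply hunt more widely, that alone could produce the size difference. Using receivers instead of satellites changes nothing about this.

I cannot add a flat correction, since the loss could be negligible in one fish and large in another. Separate fits would give me states that are hard to compare, and still only one search scale each. I need a pooled model with two search states alongside the original.

First I will put positions on a regular time grid and fix reception gaps and clear night-time rest as separate known states. Then I will fit two and three movement states, with gamma step lengths and wrapped Cauchy angles centred on zero, keeping the best of about 25 plausible random starts each. In order of increasing step length and persistence, the three are focused search, broad search and transit.

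BIC tends to reward extra states, so the plots matter more. Do the two-state step distributions overlap heavily? Are winding stretches mapped as transit? Does the third state leave only fast, directed runs there? If it has no coherent pattern, I stay with two. I will also check in the transition matrix whether fish enter and leave focused search through broad search.

Next comes the deciding table, with focused, broad and total search for each fish beside its old figure. Does the size difference survive?

For habitat, I will fit logistic mixed models with random intercepts for fish, first search against transit and then focused against broad. These give P(focused) = P(search) × P(focused | search).

Broad search might include slow cruising, and we have no record of strikes. I will write "putative foraging" until accelerometers or video confirm feeding.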